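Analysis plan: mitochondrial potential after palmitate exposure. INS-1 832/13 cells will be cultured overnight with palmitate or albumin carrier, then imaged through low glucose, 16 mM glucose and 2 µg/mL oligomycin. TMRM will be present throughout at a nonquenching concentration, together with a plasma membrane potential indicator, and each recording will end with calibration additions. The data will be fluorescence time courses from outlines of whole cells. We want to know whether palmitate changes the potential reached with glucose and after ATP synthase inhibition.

Whole-cell outlines will be used for every phase, including oligomycin. Such outlines mislead when this line is loaded with rhodamine 123 in quench mode. At high glucose, oligomycin dims the mitochondrial fluorescence that the quench assay treats as constant, and the resulting drop mimics hyperpolarization. Our probe is nonquenching TMRM with calibration, which makes no such assumption and needs no nuclear region.

We will subtract background from both channels, outline each cell and extract its two time courses. Raw TMRM intensity also depends on plasma membrane potential, so we will use the second indicator and the calibration additions to convert it to mitochondrial potential in millivolts.

For each cell, we will average the potential over the baseline, glucose and oligomycin plateaus, and calculate the change at each addition. Carrier-treated cells are expected to show no further hyperpolarization with oligomycin at high glucose, so a flat response will not be grounds for exclusion. We will average cells within each culture and compare palmitate with carrier using these calibrated whole-cell values.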